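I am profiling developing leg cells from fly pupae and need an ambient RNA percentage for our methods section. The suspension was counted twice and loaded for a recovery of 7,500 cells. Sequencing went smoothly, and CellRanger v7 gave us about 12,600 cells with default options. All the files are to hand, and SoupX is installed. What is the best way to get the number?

You have about 5,000 more cells than you loaded for. If these are mostly empty droplets, SoupX could report several times the true percentage. Look for a separate low peak among the log UMI counts. If you find one, rerun CellRanger with `--force-cells=9000`, increasing that if none of the peak remains visible. Filter at the dip in this library's histogram, retaining low-count groups only if they have their own markers, then recluster and estimate. This cap is a rule of thumb, so report the percentage once adjacent caps reproduce it.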